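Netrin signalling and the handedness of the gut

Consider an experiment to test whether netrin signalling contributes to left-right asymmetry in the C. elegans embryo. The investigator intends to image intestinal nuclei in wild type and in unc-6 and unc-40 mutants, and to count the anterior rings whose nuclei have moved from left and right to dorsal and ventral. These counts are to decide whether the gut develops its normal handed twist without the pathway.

A quick nuclear count could assign netrin a minor role when the rotation defect is nearly fully penetrant. It would also pass a ring that turned backwards as normal. In these mutants, dorsal and ventral nuclei can occur in rings whose outlines show defective rotation, an observation that remains qualitative. The nuclei probably reach their places without a full turn of the ring, although mounting, staging or scoring criteria may contribute to the discrepancy.

A test of asymmetry therefore needs separate measurements of extent and direction.

To measure extent, label the intestinal membranes and mount the embryos without compression. Image stage-matched embryos at 393–441 minutes of development, allowing for muscle movements from about 409 minutes. With an mCherry membrane reporter, high resolution demands strong illumination, so plan on one such stack per embryo. Make transverse confocal projections of int2, int3 and int4, and judge the cell boundaries against the midlines. After normal rotation, the originally right cell is roughly centred under the dorsal midline and the left cell over the ventral midline. Expect all three rings to finish in about four in five wild-type embryos and in almost no mutants. If most controls do not pass, correct the procedure before interpreting the mutants.

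To measure direction, use lower-intensity time-lapse imaging and follow the left and right cells from before rotation. The tracking is sound if each cell can be followed throughout and wild-type int2 consistently turns clockwise as viewed from the front. This measurement matters especially for handedness, because int2 still rotates fully in roughly a third of mutant embryos, and it usually goes counterclockwise.

For each genotype, tabulate complete and defective rotation by ring, with direction in its own column. Base the conclusion about netrin on those boundary scores and tracks, counting both failed and reversed turns as departures from normal asymmetry.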